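Why would the strongest version of a design lose? I have been reading about DNA origami, in which a long strand folds into a particle. Sulfur-modified nucleotides protect it from serum enzymes, but only up to modest substitution. Beyond that it misfolds and degrades, possibly through weaker base pairing, although the strand can still be made.

Yeast offers another case. Nicking DNA on both sides of a repeated gene can add copies, yet two strong nicks may add fewer than a strong and a moderate one. Simultaneous breaks might obstruct repair. The mechanisms differ, but both reward an intermediate setting that has to be found by comparison.

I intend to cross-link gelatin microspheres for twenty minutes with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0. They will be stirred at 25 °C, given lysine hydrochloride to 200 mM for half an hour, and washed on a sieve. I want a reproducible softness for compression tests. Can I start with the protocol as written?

I have picked a high setting without looking at any lower one. Lysine loading is my degree of substitution, or my nick strength, and what I need from it is speed. If I have overshot, the spheres will keep hardening and I will attribute too much stiffness to those twenty minutes.

The reading can't locate my optimum, but in this buffer colour is known to develop fastest around 50 mM, with 200 mM slower even than 20 mM. The salt that comes with the amine is probably responsible.

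So I'll first test pH-adjusted lysine at 20, 50, 100, 150 and 200 mM without spheres, adding a 50 mM sample with 150 mM NaCl to see whether salt reproduces the lag. I'll rank them by absorbance at 437 nm over 30 minutes, because next-day readings conceal differences in speed. Colour is only a proxy, so I'll also confirm that stiffness is stable after quenching and washing.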